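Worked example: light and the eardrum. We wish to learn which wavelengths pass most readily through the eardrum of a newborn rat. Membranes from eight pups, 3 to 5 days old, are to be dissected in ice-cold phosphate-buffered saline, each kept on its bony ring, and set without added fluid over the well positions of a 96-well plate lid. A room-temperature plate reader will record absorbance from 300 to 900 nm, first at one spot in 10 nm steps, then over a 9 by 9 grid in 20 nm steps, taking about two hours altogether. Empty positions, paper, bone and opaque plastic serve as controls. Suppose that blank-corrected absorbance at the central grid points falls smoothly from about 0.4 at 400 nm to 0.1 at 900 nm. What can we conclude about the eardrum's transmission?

The obvious reading is that longer wavelengths pass more readily. Transmission is 10 raised to the power of minus the absorbance, so about 40% of the light reaches the detector at 400 nm and about 80% at 900 nm. A smooth decline in absorbance is what we expect from thin tissue that loses light mainly by scattering.

Could drying undo this? A membrane a few tens of micrometres thick holds well under a microlitre of water, and will probably lose most of it within minutes to tens of minutes. The grid scan will therefore largely describe dried tissue. To change our answer, though, drying would have to create the slope or reverse the order of the wavelengths.

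Water in so thin a layer absorbs practically nothing between 400 and 900 nm, so its loss removes no absorption band. Drying does thin the tissue and change the refractive index contrast around cells and fibres, which could shift the amount of scattering considerably. Wet or dry, however, those structures scatter blue light more than red, and any residual blood also absorbs most strongly at the blue end. Drift during a sweep could tilt a spectrum, but it should be greatest early on, and the first single-spot scan gives us a comparison taken when the tissue was freshest. Drying can thus alter the height and steepness of the curve, but is very unlikely to alter its direction.

The ranking holds. Between 400 and 900 nm, the newborn rat eardrum passes red and near-infrared light most readily and violet least, with direct transmission in these air-exposed preparations roughly doubling across that range.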